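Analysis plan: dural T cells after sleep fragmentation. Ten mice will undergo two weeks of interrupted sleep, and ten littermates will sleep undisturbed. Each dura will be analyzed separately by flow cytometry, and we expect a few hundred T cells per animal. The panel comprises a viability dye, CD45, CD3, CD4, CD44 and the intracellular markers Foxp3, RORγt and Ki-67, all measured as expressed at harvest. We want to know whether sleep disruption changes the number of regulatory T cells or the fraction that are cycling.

These data arise when cells are released from the dura with enzymes, stained and counted, so every result describes the cells that survived preparation. The order of handling becomes a concern when a panel measures cytokines after hours of stimulation. Dural cells reportedly survive that incubation poorly once dissociated, which is why such assays stimulate the whole tissue before digesting it.

Our panel contains no cytokines. Foxp3, RORγt and Ki-67 require permeabilization, but they are already present at harvest and need no stimulation. We will therefore digest immediately, as usual.

Each dura will spend 30 minutes at 37°C in 2.5 mg/mL collagenase D and 125 µg/mL DNase I. We will filter and wash the cells, stain for viability and surface markers, and then fix and permeabilize them for nuclear staining. Both groups will be represented in every batch.

For each mouse, we will report the live CD4+ Foxp3+ count and its Ki-67+ fraction. Groups will be compared with the mouse as the unit of analysis.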